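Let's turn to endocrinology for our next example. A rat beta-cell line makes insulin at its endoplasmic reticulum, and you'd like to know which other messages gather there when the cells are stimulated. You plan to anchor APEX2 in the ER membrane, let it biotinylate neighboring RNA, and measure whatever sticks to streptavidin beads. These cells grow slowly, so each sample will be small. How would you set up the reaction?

Many of you will reach for the protein recipe, half-millimolar biotin-phenol and sixty seconds of peroxide. In cultured human cells, that little probe limits how much RNA you get back. Go to five millimolar biotin-phenol and you recover more, but off-target RNA climbs substantially. Go to five millimolar biotin-aniline and you get extra RNA while largely avoiding that penalty. So write down both the compound and the dose. You can also cut the peroxide to ten seconds and lose very little.

Those effects are established in human HEK293T cells with the L242F variant of APEX2, and for rat cells they're your starting assumption. Build your construct with L242F, which gives roughly one and a half to two times the recovery. Load the probe for thirty minutes at 37°C, add one millimolar peroxide, quench and extract immediately.

Because you've changed cell type, run 0.5 and 5 mM biotin-aniline beside the protein recipe and a no-peroxide control. Measure known ER messages and a nuclear RNA by RT-qPCR. Expect recovery to rise while their ratio holds, and on that result, label your stimulation samples with 5 mM biotin-aniline and a ten-second pulse.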